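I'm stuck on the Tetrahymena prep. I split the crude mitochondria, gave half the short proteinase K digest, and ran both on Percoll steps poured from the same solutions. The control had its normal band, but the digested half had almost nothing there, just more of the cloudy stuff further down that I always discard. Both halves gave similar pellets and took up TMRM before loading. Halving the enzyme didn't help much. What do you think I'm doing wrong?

You're probably discarding your mitochondria with that cloudy lower material. Similar pellets and TMRM uptake suggest that they survived the digest. Proteinase K can make intact mitochondria band denser, probably by releasing attached light membranes that act as floats, and a small density increase can drop them a whole Percoll step. Even half the enzyme may be enough to do that.

That needs confirming in Tetrahymena, so next time collect both gradients completely. Dilute the lower material tenfold in isolation buffer, pellet it, and check it by microscopy, a matrix marker such as citrate synthase, and TMRM with and without FCCP.

- If it contains separate mitochondria with FCCP-sensitive uptake, they have simply shifted. Collect that layer, and add a denser step beneath it if you need better separation from debris.
- If it contains clumps, aggregation is carrying them down. Digest a more dilute suspension, resuspend gently with a cut tip, and load less per tube.
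- If the mitochondria are swollen or have lost their potential, digestion may be continuing during the spin. Stop it with 1 to 2 mM fresh PMSF for five to ten minutes on ice, then wash before loading.

Compare equal proportions of each fraction, so that you can see whether the lower layer accounts for the missing band. If it proves too dirty to use, purify on your normal gradient first and digest the recovered band afterwards.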